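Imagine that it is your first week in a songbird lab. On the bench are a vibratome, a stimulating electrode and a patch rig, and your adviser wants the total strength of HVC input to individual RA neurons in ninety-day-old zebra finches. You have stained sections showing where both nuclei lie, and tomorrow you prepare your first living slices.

Most of you would lay the hemisphere flat, since both nuclei are about equally far from the midline. You would even get responses. But knowing where axons start and end doesn't tell you their route, and those leaving your slice are lost.

So build a ramp of about 26°, and glue the cut face onto it with the dorsal side downhill. That number comes from informal experience, so test it against the other hemisphere cut flat. Let the maximal evoked current decide. If it grows while single-fiber currents hold steady, you have saved more connections.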